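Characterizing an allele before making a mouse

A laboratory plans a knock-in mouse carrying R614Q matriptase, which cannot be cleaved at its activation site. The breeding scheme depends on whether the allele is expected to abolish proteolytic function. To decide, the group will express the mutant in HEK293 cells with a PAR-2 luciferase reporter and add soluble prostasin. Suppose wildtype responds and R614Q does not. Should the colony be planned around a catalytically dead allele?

R614Q keeps its catalytic residues, and whether it signals in HEK293 cells depends on how prostasin is supplied. It is silent with soluble prostasin that stimulates wildtype, yet signals when active, membrane-anchored prostasin and the inhibitor HAI-1 are coexpressed. The proposed reading therefore cannot classify the allele as dead.

Before designing the colony, transfect each well of a 24-well plate with 100 ng each of matriptase, full-length active prostasin, HAI-1 and PAR-2 plasmids, plus 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter. Hold HAI-1 constant. Compare R614Q with wildtype and with controls that stay near background: catalytically dead S805A matriptase, inactive S238A prostasin and each protease alone.

Expect modest induction, about equal for R614Q and wildtype. That does not predict a normal mouse, because weak induction and HAI-1, which inhibits cleaved matriptase but appears to spare the zymogen, could conceal a deficit. If the construct signals above the controls, plan the colony around an allele that retains activity, and include wildtype littermates to measure what it lacks.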